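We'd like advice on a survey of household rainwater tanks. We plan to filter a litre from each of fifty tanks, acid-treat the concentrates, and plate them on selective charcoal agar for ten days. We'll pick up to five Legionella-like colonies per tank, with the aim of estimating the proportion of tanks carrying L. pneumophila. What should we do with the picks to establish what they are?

Think first about any step that would discard a colony for good. When a single expected property decides who proceeds, real cases lacking it are lost, and everything retained seems to vindicate the rule. Protein biochemists run into this by requiring two partners each to pull the other out of an extract. True partners often manage only one direction, possibly because a tag is hidden.

The conventional workup has such a step, since it discards whatever grows without cysteine and then types the remainder with latex. A tank holding only atypical L. pneumophila would be scored negative, lowering your estimate.

Certain groundwater isolates of the species grow slowly and sparsely without cysteine, even when subcultured, and also fail serogroup 1 and 2–14 latex. This is unexplained, and for rainwater on selective plates it is only a suspicion. To settle it, run the usual tests but save every typical-looking colony with that pattern as presumptive L. pneumophila. Identify these by mip qPCR, or by MALDI-MS in duplicate with at least one score above 2.00. Include any confirmed isolates in your estimate, and report their cysteine and latex results alongside.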